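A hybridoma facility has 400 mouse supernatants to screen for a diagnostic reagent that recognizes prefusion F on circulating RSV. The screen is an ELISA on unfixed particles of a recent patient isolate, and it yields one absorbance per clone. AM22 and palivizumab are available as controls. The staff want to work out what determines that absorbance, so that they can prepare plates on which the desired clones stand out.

Suppose a well holds an amount N of F, of which a fraction f is prefusion. Below saturation, a prefusion-specific antibody such as AM22 gives a background-subtracted signal P ≈ aNf. Palivizumab binds both conformations and gives T ≈ bN. The constants a and b reflect binding and detection.

A desired clone therefore fades as f falls, even though T holds steady. Routine overnight refrigeration can cause this, because many clinical isolates are less stable at 4 °C than at 20 °C.

To cancel N, form I = P/(P + T) ≈ af/(af + b). Since a and b are unknown, I is not the prefusion fraction, but dividing it by its baseline value tracks relative retention.

Because f also declines at 20 °C, time matters too. Coat in PBS at 20 °C for one to two hours and screen immediately, with both controls on each plate. These are starting conditions, since the conformational evidence is thin and comes from suspended virus. Before coating longer or colder, measure retention in triplicate at both temperatures at baseline, 12 hours, 24 hours and your intended duration.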